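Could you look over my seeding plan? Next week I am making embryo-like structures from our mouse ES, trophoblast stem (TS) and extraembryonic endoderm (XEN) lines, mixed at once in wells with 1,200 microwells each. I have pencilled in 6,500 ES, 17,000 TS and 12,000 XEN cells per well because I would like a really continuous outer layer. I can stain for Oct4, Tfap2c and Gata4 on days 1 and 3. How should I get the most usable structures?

Cut the XEN to 5,000–6,000 per well and leave your ES and TS as they are. Your draft supplies ten XEN cells per microwell, a level at which XEN can wrap the ES cluster entirely and keep TS from touching it. You could get the continuous layer you want while losing the structure you need.

How often this happens, and at what dose, is unsettled, and labs get different results. Make your 12,000-cell condition a comparison arm beside 6,000, and run the pair three times.

On each fixation day, examine about 100 structures per condition. Record whether TS is excluded, whether the Gata4 coat is complete and whether the overall form is right. A usable day 3 structure has one Oct4 compartment directly against one Tfap2c compartment, both within a Gata4 monolayer. Expect only around one in seven with wild-type cells, even at the lower dose.

If 12,000 consistently excludes more TS, stay at 6,000 and try intermediate amounts only if day 3 coats are incomplete. Otherwise, use 6,000 unless 12,000 reliably yields more usable structures.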